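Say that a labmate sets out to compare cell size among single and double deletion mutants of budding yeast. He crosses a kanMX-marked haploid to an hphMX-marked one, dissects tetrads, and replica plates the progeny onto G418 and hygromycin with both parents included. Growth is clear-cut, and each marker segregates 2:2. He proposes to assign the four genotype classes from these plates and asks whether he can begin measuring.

His plan is sound. Plate genotypes call for extra PCR verification when a deletion is followed through dsdAMX on D-serine, where progeny can be miscalled even though the routine controls look fine. Both of his deletions carry antibiotic markers, and no assignment depends on D-serine growth. Plate scoring is a reasonable way to follow kanMX and hphMX, so there is no need to add a verification round. He should label the four classes from the G418 and hygromycin plates and start measuring cell size.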